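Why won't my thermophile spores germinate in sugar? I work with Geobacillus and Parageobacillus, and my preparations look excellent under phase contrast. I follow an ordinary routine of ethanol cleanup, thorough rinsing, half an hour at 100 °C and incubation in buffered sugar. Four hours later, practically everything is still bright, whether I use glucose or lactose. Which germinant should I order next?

Stop heating the spores that you cleaned with ethanol. The cleanup activates them by itself, as heat alone would. Following it with heat can take a preparation from almost complete germination to 5% or less, and thorough rinsing won't prevent that. Your sugars may be fine.

Go back to unboiled material and choose a single route. One is an hour in 50% ethanol at 25 °C, finished with four water washes. The other is cleaning solely in water, then 30 minutes at 100 °C and cooling on ice. Don't skip both, because water washing leaves the spores unresponsive.

Support for this comes from just one lab, so verify it on your strains. Make three separate preparations, sporulating for four days at 55 °C, and test each untreated, with either route, and with ethanol before heat. Incubate at 55 °C with and without 100 mM glucose, and count the dark and grey spores among 100–150 at zero and four hours.

Your earlier samples aren't necessarily dead, either. Plating on rich agar will check that.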